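Annealing is meant to guide hundreds of short DNA strands and one long one into a tiny origami object. People allow days, to be safe. But folding can be over in hours, and further warmth mostly produces aggregates, probably as finished pieces cling together.

Now take peptide fibres that light can polymerise to strengthen a gel. Suppress their charge so they assemble more strongly, and you can get less polymer, probably because the molecules pack wrongly. Different chemistry, then, but in each case extra insistence costs you product.

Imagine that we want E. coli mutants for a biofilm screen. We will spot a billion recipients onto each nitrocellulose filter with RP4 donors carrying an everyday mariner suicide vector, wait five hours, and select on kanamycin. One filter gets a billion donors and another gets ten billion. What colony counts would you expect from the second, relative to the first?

Notice that we're leaning harder on one step, and remember that harmful processes can grow faster than the helpful one. Our recipients are like the finished origami, still exposed after the job is done, and our extra donors are the excessive push. So if you said ten times as many, you've probably overestimated. We may get fewer.

The analogy can't tell you why, so learn this. Natural RP4 makes its new host resist further mating. Our vector lacks that entry exclusion, and repeated engagement can kill recipients. Restore it by putting trbK inside the transposon, with a promoter and ribosome-binding site active in the recipient. Run both vectors at both ratios in triplicate, include a donor-free survival control, and compare the absolute number of mutants per filter.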